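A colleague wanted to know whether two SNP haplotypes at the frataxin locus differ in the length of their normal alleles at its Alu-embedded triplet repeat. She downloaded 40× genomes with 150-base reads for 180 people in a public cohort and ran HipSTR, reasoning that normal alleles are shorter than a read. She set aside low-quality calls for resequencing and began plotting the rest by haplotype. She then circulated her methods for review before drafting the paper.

The lengths should be measured again by deep long-read amplicon sequencing, including those that passed her filter. At such a repeat, short-read calls can conflict with amplicons in well over half of the people who carry a longer normal allele. HipSTR often returns only the short allele, producing a convincing homozygote that escapes her resequencing list and understates the long-allele haplotype. ExpansionHunter also disagrees often, and its errors need not run the same way.

Scarce spanning reads are one likely reason. Each allele receives about (C/2) × (R − L − 2F)/R, for depth C, read length R, repeat plus adjacent homopolymers L, and required flank F. Taking F as 15, a 45-base tract gets ten reads, while a 105-base tract gets two. Repetitive flanks reduce both figures.

She should keep the genomes for assigning SNP haplotypes and choosing informative people, then request biorepository DNA for everyone in the comparison. Next she should amplify by long-range PCR from unique sequence outside the Alu, record the bands on a gel, and sequence the purified products. About 3,000 nanopore reads through the repeat per person can support both consensus sequences, though no minimum is established. All samples need the same basecalling model and the same repeat boundaries in a caller such as TRGT.

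She should then examine individual reads, starting with calls that contradict the gel or haplotype. PCR can stutter and favor short products, so two short alleles in a long-haplotype carrier suggest dropout, with a rare recombinant as the alternative. Finally, she should check a subset by capillary fragment analysis before describing any count as exact, since a nanopore offset survives any depth.

Returning to short reads later would require testing them against validated amplicons in a few dozen people enriched for longer alleles, scoring exact two-allele agreement, missed alleles, and signed error by length. Her present plots should be labeled approximate.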